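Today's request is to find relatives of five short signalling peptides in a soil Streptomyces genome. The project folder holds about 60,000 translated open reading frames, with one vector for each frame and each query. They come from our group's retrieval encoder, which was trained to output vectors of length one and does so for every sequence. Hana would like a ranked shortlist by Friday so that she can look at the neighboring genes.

Is cosine safe here? With mean-pooled ESM-1b vectors, it can lose divergent peptides across a whole genome, possibly because it ignores length, and I would use Manhattan or Euclidean distance without normalizing. This encoder, however, only produces unit vectors, so there is no length to lose. Squared Euclidean distance equals 2 − 2 cos θ, and switching to it would return an identical list. I will sort by descending cosine as usual. Experience with metrics differs among labs, so I will still confirm that the five peptides find each other in the top five against this genome, ignoring self-matches.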